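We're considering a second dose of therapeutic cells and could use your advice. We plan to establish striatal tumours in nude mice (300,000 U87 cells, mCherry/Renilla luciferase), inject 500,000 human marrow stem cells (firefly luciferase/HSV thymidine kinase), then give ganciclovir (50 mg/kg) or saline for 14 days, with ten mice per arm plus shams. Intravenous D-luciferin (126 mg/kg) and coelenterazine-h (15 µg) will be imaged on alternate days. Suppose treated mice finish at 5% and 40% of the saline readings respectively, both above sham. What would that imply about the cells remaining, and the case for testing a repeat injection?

The two signals follow different populations: firefly luciferase reports viable stem cells, and Renilla reports viable tumour cells. Their substrates are effectively specific, and alternate-day imaging allows the previous signal to clear. Differences in enzyme brightness and tissue penetration largely cancel because each reporter is compared with itself at the same site in saline controls.

Substrate delivery might not cancel completely. A smaller treated tumour could have less leaky vasculature and receive less substrate, exaggerating cell loss, while poorly perfused cores in large control tumours could bias the comparison the other way. However, explaining the firefly result without stem cell loss would require a twentyfold fall in light per cell. That is implausible, since luciferin reaches even intact brain. Coelenterazine is more sensitive to barrier permeability, making 40% the less exact figure, but reduced delivery would mean that even more tumour remains.

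The saline arm is also a changing reference. Its tumours grow, while its stem cells may decline spontaneously. A reading of 40% therefore need not mean regression, and 5% does not mean that 25,000 of the injected cells survive. The serial images will show those trajectories, and the endpoint comparison remains valid. Both signals exceed sham, supporting residual cells in both populations, with sham background subtracted for the final ratios.

The likeliest reading is that treated mice retain roughly one twentieth as many viable stem cells and two fifths as much viable tumour as controls. This fits ganciclovir killing the thymidine kinase cells along with some neighbouring tumour cells. Because substantial tumour persists after most of the prodrug-activating cells have gone, testing a repeat injection is well justified. A second injection plus ganciclovir should be compared with a vehicle injection plus the same ganciclovir course, to establish whether replenishing the cells improves tumour control.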